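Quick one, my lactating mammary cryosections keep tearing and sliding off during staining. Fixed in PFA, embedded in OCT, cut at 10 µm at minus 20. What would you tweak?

I would first add sucrose cryoprotection, if you aren't using it, then cut colder and dry the sections longer on charged slides. Milk-filled alveoli are fragile, and the remaining fat is still soft at minus 20, so sections tear and then lift from the damaged edges.

For your existing blocks, try minus 25 to minus 30 and let them equilibrate for 30 minutes. Use a fresh blade and a slow, steady stroke, going up to 12 to 14 µm if your imaging allows. Smearing or bunching means the block is too warm, while cracks parallel to the blade mean it is too cold. A tear that always appears in the same place suggests a nick in the blade or anti-roll plate.

Collect onto room-temperature Superfrost Plus or equivalent slides and air dry for one to two hours before staining or freezing. Let stored slides warm up in their closed box so condensation doesn't loosen the tissue. Five to ten minutes in 4% PFA after drying also helps, provided your antigen tolerates it.

Stain the slides flat, pipette washes beside the tissue, skip the shaker and keep Triton to about 0.1%. Boiling antigen retrieval often strips cryosections, so omit it if possible or try 70 °C for 20 to 30 minutes.

If the tissue is full of ice holes or separates from the OCT as you cut, make new blocks. Fix pieces 3 to 5 mm thick for four hours to overnight at 4 °C, then move them through 15% and 30% sucrose, the latter overnight. Fatty pieces may never sink, so go by time. Blot them well, since surface sucrose stops OCT bonding, soak in OCT for 30 to 60 minutes and freeze in isopentane cooled with dry ice.

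Test a few slides through the buffers alone before spending antibody. If they still lift, try chrome alum gelatin slides, with tape transfer or paraffin as the fallback.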